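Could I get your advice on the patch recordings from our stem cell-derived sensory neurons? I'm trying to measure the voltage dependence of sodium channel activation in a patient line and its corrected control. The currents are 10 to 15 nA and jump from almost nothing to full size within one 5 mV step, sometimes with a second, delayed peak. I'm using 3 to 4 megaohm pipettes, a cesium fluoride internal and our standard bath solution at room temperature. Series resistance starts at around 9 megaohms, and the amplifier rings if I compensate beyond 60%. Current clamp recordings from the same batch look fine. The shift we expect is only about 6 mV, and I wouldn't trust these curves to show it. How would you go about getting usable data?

You're losing voltage control, and I'd fix it by shrinking the current and recording from cells with fewer neurites. At 60% compensation, 9 megaohms leaves 3.6, so 10 to 15 nA gives a nominal error of 36 to 54 mV. That explains the abrupt activation, while the delayed peak is probably an unclamped axon firing. Neither can be corrected afterwards, and both are compatible with good current clamp recordings.

First, lower bath sodium to about 20 to 30 mM, substituting choline or NMDG, and adjust until peaks are 1 to 2 nA. Keep internal sodium around 5 mM so reversal stays comfortably positive. Include 20 mM TEA and 0.1 mM cadmium to block potassium and calcium currents. I'd avoid partial TTX block for scaling, because it changes the mix of channels you measure.

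Second, gently dissociate the neurons with Accutase or papain, replate sparsely, and record round cells within about 6 to 24 hours. Try low sodium on existing coverslips first. If the curve becomes graded but late peaks persist, the neurites are the remaining problem.

Third, use 1.5 to 2 megaohm pipettes and aim for series resistance below 5. Wax or Sylgard the tips, keep the bath shallow and cancel the capacitance transients carefully, which should help you reach 80% compensation. At 4 megaohms and 1.5 nA, the error is then just 1.2 mV. Accept only cells with errors below about 3 mV, graded activation and a single peak.

Fluoride shifts gating over time, so start each protocol at the same point, say five minutes after break-in. Interleave the lines blind, across at least three differentiations, with roughly 15 to 20 cells per line. Plot the activation midpoint against peak current, since a correlation warns of residual error.

If replating isn't tolerated, try a brief prepulse that inactivates axonal channels, adjusted for each cell. Failing that, express the variant and wild type in HEK293 or ND7/23 cells, which also avoids other channels diluting the shift.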